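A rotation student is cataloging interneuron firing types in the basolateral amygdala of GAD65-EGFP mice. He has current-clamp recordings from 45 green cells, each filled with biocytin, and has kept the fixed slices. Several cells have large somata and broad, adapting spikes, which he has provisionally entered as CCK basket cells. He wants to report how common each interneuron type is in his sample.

**Has he recorded 45 interneurons?** He probably has not. The line is interneuron-selective in cortex, but here roughly a third of green cells appear to be principal neurons.

**How can he check that weakly established estimate?** He should stain amygdala sections from several mice for CaMKII and calculate the fraction of green cells that are positive.

**What would identify his large cells?** Size and spikes fit either class, so he must examine every fill. Spine-rich dendrites with CaMKII indicate principal neurons, whereas few spines with VGAT-positive boutons indicate interneurons. Ambiguous cells should be listed as unresolved.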